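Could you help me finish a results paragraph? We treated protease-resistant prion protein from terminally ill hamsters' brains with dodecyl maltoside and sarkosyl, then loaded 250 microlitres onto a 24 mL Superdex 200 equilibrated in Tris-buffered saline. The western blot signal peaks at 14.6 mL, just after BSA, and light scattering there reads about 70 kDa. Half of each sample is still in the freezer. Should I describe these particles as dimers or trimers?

Either label could understate the mass enormously. Prions probably stay stuck to the resin in detergent-free buffer until micelles carry them off, and those micelles may account for your scattering.

Run the saved load and peak on velocity gradients against monomer and size markers, with one gradient containing detergent. If they sediment as large particles, publish that bound. Labs get mixed results, so this check matters. Expect mostly multimers of hundreds of kilodaltons to megadaltons from terminal brain, although small oligomers can dominate earlier in infection or after in vitro amplification.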